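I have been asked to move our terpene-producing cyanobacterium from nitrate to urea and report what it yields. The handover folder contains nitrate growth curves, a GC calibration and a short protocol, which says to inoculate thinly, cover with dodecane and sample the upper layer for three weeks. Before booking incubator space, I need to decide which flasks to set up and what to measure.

Each titer I measure will come from cells multiplying, making terpene and releasing it into a solvent that touches the living culture. If that solvent slows early growth, fewer cells will be producing for weeks afterward. My nitrate records cannot rule this out, because tolerance can change with the medium. Cyanothece PCC 7425 hardly notices dodecane on nitrate but is inhibited when dilute on urea. A thin culture probably makes little in three days, so waiting should sacrifice little vapor.

I will borrow that strain's conditions as my starting point.

1. I will supplement nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. After two nitrate-free washes, I will inoculate at an OD750 of 0.15 with 1 mM urea, at 30°C and about 19 µmol photons/m²/s.
3. I will hold back the 20% (v/v) dodecane until 72 hours, then leave it on.
4. I will feed 1 mM urea roughly every four days, avoiding doses above 2 mM and watching for yellowing.
5. I will multiply overlay concentration by remaining overlay volume, add the product withdrawn in samples, and divide by culture volume.

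The timing needs the most care, since it rests on just one strain and one solvent. I will run immediate, delayed and no overlay in triplicate, both on urea and on nitrate at 2 mM per 1 mM urea. Dividing overlaid growth by the matching overlay-free growth will tell solvent damage apart from a poor medium. If the delayed flasks still lag, I will try a later addition or a heavier inoculum. If immediate addition does no harm, I can keep it.

I will pick the schedule that recovers the most terpene per culture volume, because per-cell figures could flatter a stunted culture. Even then, I should be prepared for half the nitrate yield or less.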